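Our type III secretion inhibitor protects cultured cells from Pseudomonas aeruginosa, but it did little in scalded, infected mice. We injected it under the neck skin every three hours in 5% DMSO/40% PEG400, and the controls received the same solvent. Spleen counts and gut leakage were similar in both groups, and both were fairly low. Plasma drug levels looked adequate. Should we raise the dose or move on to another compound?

Do neither yet, because your controls may have been treated too. PEG400 at 40% stops P. aeruginosa growing, and repeated injections of this mixture can reduce spleen counts, inflammation and gut leakage, wherever the wound is. Leakage may fall by about half. Matching the solvent between groups cannot bring back the disease your inhibitor was supposed to prevent.

Remake the dose from dry powder in 10–20% w/v sulfobutylether-β-cyclodextrin in sterile water. Check pH and tonicity, filter once clear, and assay concentration and stability. Confirm that your strain grows as fast with this vehicle as in equally rich medium alone.

Next, give infected mice equal volumes of saline, the old solvent or the new vehicle on your three-hour schedule. The evidence for masking comes from a single model, so this checks both my explanation and the replacement. Adopt the cyclodextrin only if it moves your readouts little compared with the benefit you hope for. Then retest the original dose with saline and vehicle controls, and judge the compound on that result.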